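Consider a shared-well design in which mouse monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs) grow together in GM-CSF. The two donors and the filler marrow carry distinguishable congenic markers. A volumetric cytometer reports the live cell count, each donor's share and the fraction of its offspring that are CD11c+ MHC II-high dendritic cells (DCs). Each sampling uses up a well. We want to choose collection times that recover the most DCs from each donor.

Start with what one well contains. If it holds N live cells, a fraction d come from one donor, and a fraction f of those are DCs, that donor's yield is Y = N × d × f. We must maximize Y, since f can rise while N falls.

Y grows while new DCs appear faster than existing ones are lost. Its peak therefore depends on how long the progenitor takes to produce them. For MDPs, it arrives by about day 7. GMPs apparently travel through Ly6C+ GMPs, monocyte progenitors and MHC II-intermediate precursors, putting their peak beyond the second week. Sharing a well does not remove this lag, so no single harvest at days 6–9 can serve both donors.

It follows that we need two sets of wells. Collect one around day 7 for MDP offspring. Feed the other every three to four days and collect GMP offspring, by then mainly CD32b-positive, around days 16–21. Assign origin by congenic marker, since aged MDP-derived DCs also express CD32b. As the timing derives from one laboratory, locate your own maximum by measuring Y on days 7, 14, 17 and 21.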